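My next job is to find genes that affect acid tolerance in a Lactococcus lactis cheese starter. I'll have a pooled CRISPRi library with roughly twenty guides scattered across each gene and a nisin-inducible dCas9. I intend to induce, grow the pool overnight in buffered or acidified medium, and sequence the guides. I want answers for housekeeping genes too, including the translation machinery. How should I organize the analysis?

First I need to split the counts by strand and compare the inoculum with both endpoints, before filtering anything. If strong guides vanish from both cultures, their ratio can't tell me about acid.

That happens to many ribosomal genes in S. aureus RN4220 with constitutive dCas9, where mild template-strand guides persist and often gain under several bactericidal antibiotics. With another species, an inducible system and acid stress, I'll treat dropout as a risk to check and assume nothing about direction.

Coding-strand guides stay my default. For any essential gene where they fall below 10 reads in both media, I'll score the template-strand guides separately and mark them as partial knockdowns. Each score will be log2(acid/buffered) minus the intergenic median. Only intergenic guides go into the null, since template-strand guides may be active.

A flat result will go down as unresolved, because repression might be too slight. A gain could just mean that the acidified pool doubled less. I'll therefore rebuild one or two enriched strains and count colonies with and without acid, next to a non-targeting control.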